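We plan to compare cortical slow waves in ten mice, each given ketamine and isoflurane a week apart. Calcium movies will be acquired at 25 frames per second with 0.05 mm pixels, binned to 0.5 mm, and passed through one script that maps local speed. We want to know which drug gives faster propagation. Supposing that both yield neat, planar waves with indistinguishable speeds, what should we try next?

The quantity being compared is calculated from a simplified picture of two things whose internal structure may differ. Whenever structure contributes to a reading, it can create a difference or conceal one. Food scientists meet this in heat-set legume gels, which can test soft, probably because of trapped bubbles, even when the protein network seems no weaker.

Our counterpart to the bubbles is curvature within each bin. Averaging over it probably cancels arrival-time gradients that point different ways, and a shallower gradient is read as a higher speed. Since waves tend to be less planar under isoflurane, that condition stands to gain more. The tie could thus conceal a ketamine lead at fine resolution, and larger bins might even put isoflurane ahead. Sharing a script does not equalise this error. Nor are the neat fronts reassuring, because binning itself makes them neat.

Before adding animals, return to the original movies. Analyse them at 0.05, 0.1, 0.2, 0.35 and 0.5 mm, repeating wave detection at every size, and plot speed, planarity and wave count for each drug. Accept a ranking, or a tie, only if it lasts as the pixels shrink. If the curves converge or cross, show them and state that the answer depends on scale.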